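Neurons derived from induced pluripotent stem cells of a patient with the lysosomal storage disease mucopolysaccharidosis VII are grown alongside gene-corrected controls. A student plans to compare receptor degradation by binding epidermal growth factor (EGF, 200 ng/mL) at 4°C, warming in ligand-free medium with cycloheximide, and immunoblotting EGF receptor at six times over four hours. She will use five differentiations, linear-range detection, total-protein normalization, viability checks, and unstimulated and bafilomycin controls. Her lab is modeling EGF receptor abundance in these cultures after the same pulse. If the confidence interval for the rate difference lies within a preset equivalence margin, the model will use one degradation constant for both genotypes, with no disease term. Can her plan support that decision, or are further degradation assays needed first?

I need to know whether this assay measures the constant the model uses, equally well in both genotypes. Cold binding synchronizes the pulse, cycloheximide removes resynthesis, and the unstimulated and viability controls cover basal loss and toxicity. Bafilomycin tests whether the loss depends on acidification.

My first worry is that a band disappears once the receptor is cleaved or loses its epitope, so storage-laden lysosomes could retain fragments while the blot looks normal. That would undermine a claim of normal lysosomal digestion. But the model tracks receptor abundance, and fragments are no longer intact receptor. A cargo-clearance assay would measure something else.

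Could the genotypes differ in starting abundance, surface fraction or recycling? Linear-range detection lets each curve be scaled to its own starting level. Trafficking differences that alter net loss after this pulse will appear in the curves, and those that don't need no term in this constant.

Cell mixture might differ too, and progenitors or glia could contribute much of the receptor. That would matter for a claim about neurons alone, but the model describes these same cultures. Likewise, 200 ng/mL is a high dose, but it is the pulse being modeled.

That leaves precision. Six times over four hours should span ligand-driven loss, and five differentiations supply the replication. I can't know the scatter yet, but noisy data would widen the interval and fail the preset margin, so the rule guards against mistaking an inconclusive result for equivalence. Two flat curves from failed stimulation would be exposed by the unstimulated controls.

I find nothing that another degradation assay would resolve for this decision. She should proceed as planned and, if the interval falls within the margin, use one degradation constant for both genotypes.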